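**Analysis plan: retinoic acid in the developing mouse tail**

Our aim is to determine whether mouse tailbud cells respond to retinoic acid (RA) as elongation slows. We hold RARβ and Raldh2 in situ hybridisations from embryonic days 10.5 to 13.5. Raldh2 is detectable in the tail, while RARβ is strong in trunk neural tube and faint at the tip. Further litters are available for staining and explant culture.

**Rationale.** Faint RARβ will not by itself count as inactivity, because trunk staining does not establish sensitivity at the tip. In the late chick tailbud, this DR5 target misses activity that the DR1/DR2 target Crabp2 reveals. However, the mouse tailbud appears not to produce RA despite expressing Raldh2, so a true negative is plausible.

**Comparisons.** We will probe for both targets in stage-matched tailbuds cultured for 24 hours with vehicle, RAR and RXR antagonists (5 µM), disulfiram (1-10 µM) or all-trans RA (100 nM). These chick conditions will first be checked for toxicity in mouse tissue. Stains will be developed together, and neural, notochord and progenitor regions will be scored blind.

**Decision rules.** The primary criterion is loss of local staining under inhibition. A target that meets it will be used to map endogenous activity. Staining that persists under blockade will not be attributed to RA, even for Crabp2. Induction alone will show only that the tissue can respond. If neither target qualifies, we will report no detectable activity with these qualitative readouts.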